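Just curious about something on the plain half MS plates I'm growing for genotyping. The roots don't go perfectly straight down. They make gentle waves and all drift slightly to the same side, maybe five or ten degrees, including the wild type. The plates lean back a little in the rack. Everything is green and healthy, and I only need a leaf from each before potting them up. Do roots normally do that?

Yes, that's completely normal. The waves are called root waving and the sideways drift is called skewing, and five or ten degrees is ordinary for Arabidopsis.

On a plate that leans back, gravity keeps steering the root tip against agar that it can't easily penetrate. That contact, together with a slight natural twist as the root grows, produces the waves. The twist has a preferred handedness, which is why they all drift the same way.

There's nothing to change for genotyping, so take your leaf and pot them up as planned. Keep them under a clear lid for the first two or three days, since plate-grown seedlings wilt easily.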